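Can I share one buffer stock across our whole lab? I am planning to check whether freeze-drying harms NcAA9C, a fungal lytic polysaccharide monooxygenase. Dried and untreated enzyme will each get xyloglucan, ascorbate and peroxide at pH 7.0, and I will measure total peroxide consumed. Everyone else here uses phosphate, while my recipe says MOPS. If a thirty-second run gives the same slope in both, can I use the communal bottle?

Keep your MOPS. You should expect those slopes to match, because phosphate leaves the initial rate of NcAA9C on abundant substrate unchanged. At pH 7.0 it nevertheless slows copper reduction by ascorbate about tenfold and makes the enzyme die sooner on xyloglucan. Each reduction supports several cleavages, so thirty seconds of turnover hides the slow step. Your total, however, depends on how long the enzyme survives, and phosphate would shorten the life even of your untreated control.

Clearing a buffer takes three comparisons with MOPS at the same pH: reduction by anaerobic stopped-flow fluorescence, initial rate and the full progress curve. The bacterial SmAA10A differs little between these buffers, but your enzyme fails on two counts. Adding a radical scavenger might not rescue it, since the damage could come from trace-metal chemistry rather than poor scavenging.

If a trace levels off early, add fresh enzyme, and read renewed consumption as inactivation. Compare complete curves for both samples in 50 mM MOPS at pH 7.0 with 0.1 M KCl, 50 nM enzyme, 4 g/L xyloglucan, and 100 µM each of peroxide and ascorbate.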